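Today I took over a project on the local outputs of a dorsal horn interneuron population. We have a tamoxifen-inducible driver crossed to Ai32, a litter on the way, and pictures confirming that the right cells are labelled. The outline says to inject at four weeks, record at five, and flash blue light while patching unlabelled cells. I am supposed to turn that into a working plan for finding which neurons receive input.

The injection date is the main thing to change. A week after recombination I should expect subthreshold responses, probably because opsin is still building up. I could miss real connections simply by never firing their source.

First, I will induce at postnatal day 14, which keeps the five-week recording age and gives three weeks of expression. A rough guide is I (pA) = 9 × days − 53, or about 10 pA at one week and 140 pA at three. It applies to one juvenile-induced line in unsliced cord at about 1.3 mW/mm², and only from roughly 7 to 24 days. Whether brighter light or two reporter copies shortens the wait is untested.

Second, I will hold labelled cells at −70 mV and measure peak current during a 500 ms light step. Plotting this against days since induction will set my own interval, which I will keep equal across groups.

Third, I will estimate what a flash does using ΔV ≈ I × R × (1 − exp(−t/τ)), with input resistance R, pulse duration t and membrane time constant τ. With 10 pA, 1 GΩ, 5 ms and 30 ms, I get only about 1.5 mV, so high resistance will not rescue weak expression.

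Fourth, I will measure spike probability and jitter from rest at 0.1, 2 and 10 Hz, using my mapping preparation and light. Even with constitutive expression, Nts-Cre cells in unsliced cord often fail at 2 Hz, whereas calretinin and parvalbumin cells in differently illuminated slices follow 10 Hz. The reason is unknown, so I cannot borrow either rate.

Finally, I will map at a rate my cells follow, beginning with ten 5 ms pulses at 0.1 Hz. I will look for short, invariant latencies and seek confirmation with tetrodotoxin plus 4-aminopyridine, since electrical high-frequency criteria could reject real monosynaptic inputs. An absent response counts only once I have verified presynaptic spiking.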